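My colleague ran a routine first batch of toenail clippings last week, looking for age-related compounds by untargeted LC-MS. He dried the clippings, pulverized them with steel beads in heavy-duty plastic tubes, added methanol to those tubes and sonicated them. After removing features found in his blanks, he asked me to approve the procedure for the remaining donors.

I would change one step first. The beads scuff even heavy-duty tubes, so his methanol probably picked up plastic contaminants. His filter removes their peaks, but any nail signals they suppressed remain suppressed. He should repeat the batch, pouring the dry powder into clean, tared tubes without beads, scraping or rinsing. He should weigh it before adding solvent and divide intensities by that weight, which corrects for the loss. Evidence is sparse and comes from hair work, so he should compare blanks extracted in milled tubes against mock-transferred ones.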